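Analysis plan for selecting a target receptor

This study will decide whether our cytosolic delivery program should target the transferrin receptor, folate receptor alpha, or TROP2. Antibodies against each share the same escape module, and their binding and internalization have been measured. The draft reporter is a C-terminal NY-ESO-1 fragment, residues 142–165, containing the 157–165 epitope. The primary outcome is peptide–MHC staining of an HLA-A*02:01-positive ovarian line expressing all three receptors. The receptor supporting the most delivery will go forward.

Staining can arise without cell entry when a fusion terminates at its epitope's anchor, so the draft reporter could misdirect receptor selection. We will substitute approximately 142–178. Its 13-residue native tail should block surface loading while exceeding the seven residues needed for processing. As that threshold rests on one other epitope, we will also screen tails of 7, 10, and 15 at 4 µM. The strongest reporter that is positive at 37 °C (18 hours) and negative at 4 °C (3 hours) will be used to compare receptors, each against its own escape-deficient control.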